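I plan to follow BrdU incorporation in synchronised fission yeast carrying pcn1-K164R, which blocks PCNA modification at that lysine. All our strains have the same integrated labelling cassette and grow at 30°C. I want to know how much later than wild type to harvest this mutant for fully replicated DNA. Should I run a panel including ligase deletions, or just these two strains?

Best answer: Unequal labelling machinery is the usual worry, but your shared cassette covers that.

A substitution aimed at one function can also weaken others, which misleads you if you assign the whole effect to the intended loss. K164R can slow bulk replication when deleting the ubiquitin ligase Rad18 barely does, probably because PCNA itself is impaired. Reports conflict, so anyone crediting modification should check against rad18Δ, whose replication defects are subtler.

You, though, are only choosing a harvest time. The mutant takes just as long whichever explanation is true, and no ligase deletion could change that number. Run wild type and K164R, sample until each reaches its first incorporation plateau, and harvest at those times.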